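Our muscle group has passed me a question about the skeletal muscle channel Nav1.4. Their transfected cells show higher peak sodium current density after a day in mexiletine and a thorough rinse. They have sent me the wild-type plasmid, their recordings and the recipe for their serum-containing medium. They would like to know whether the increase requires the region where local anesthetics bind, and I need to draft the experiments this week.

My reflex is to mutate the phenylalanine that controls acute block. In Nav1.5, however, mexiletine's slow enhancement survives F1760A and disappears with Y1767A. If Nav1.4 behaves similarly, testing only the phenylalanine would make me dismiss the region wrongly. The tyrosine comes first.

1. I will align the two channels and change the counterpart of Y1767 to alanine, adding the F1760 counterpart if I can afford it. Before ordering, I will compare side-chain orientations across structures and check local model quality. The proposal in Nav1.5 is that the tyrosine swings toward the fenestration between domains I and IV, where neutral mexiletine can contact it but seems too small to touch the phenylalanine as well.

2. I will reproduce the wild-type increase, without which the mutants tell me nothing. The variance from that pilot will set my sample size, allowing for a rise of only a few tens of percent.

3. Every transfection, including wild type, will supply both drug and vehicle dishes for 24 hours, followed by washout. Because the medium contains serum, I will estimate free concentration as total concentration multiplied by unbound fraction.

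4. I will start with about 15 mM external sodium to keep the clamp reliable and hold near −140 mV, verifying full availability for every construct.

5. My readout will be R = mean treated peak density ÷ mean vehicle peak density. If the pattern carries over, R will exceed one for wild type and the phenylalanine mutant but approach one for the tyrosine mutant. I will test the construct-by-treatment interaction, with cells nested inside transfections.

6. I will probe trafficking separately by staining for membrane channels and asking whether brefeldin A prevents the increase. A short cycloheximide treatment will address the need for new protein synthesis.

Even in Nav1.5, the evidence is narrow, and docking aimed at the tyrosine is not independent confirmation. Nav1.4 could differ. I will inspect the untreated mutant's expression and gating, and describe any lost enhancement as supporting a binding requirement without proving one.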